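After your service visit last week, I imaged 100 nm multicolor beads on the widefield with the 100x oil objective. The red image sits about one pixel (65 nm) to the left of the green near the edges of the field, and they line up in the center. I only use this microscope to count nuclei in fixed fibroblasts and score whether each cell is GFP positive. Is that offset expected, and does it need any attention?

Yes, that offset is expected, and it needs no attention for your work. Alignment in the center with a small shift toward the edges is typical of lateral chromatic aberration, in which the optics magnify each color very slightly differently. About one pixel at the edge is ordinary even for a well-corrected 100x objective, and it doesn't suggest that anything went wrong during the service.

A fibroblast nucleus is roughly 10 to 20 µm across, or 150 to 300 of your pixels. A 65 nm shift is under 1% of that width and well below the microscope's resolution of about 200 to 250 nm. It cannot change a nuclear count or assign GFP to the wrong cell, so keep using the whole field without correction.

Save the bead images with the date as a baseline. The offset would only be worth revisiting in two situations:

1. You start measuring colocalization or distances between tiny structures. In that case, take a bead image in the same session and use it to register the channels in Fiji.
2. The shift grows to several pixels, appears in the center, or comes with lopsided or blurred beads. Check that the filter cubes and objective are seated and that the oil is free of bubbles, then send in both sets of images if it persists.

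The one useful check after any service is your GFP threshold, because cleaning or realigning the illumination can change brightness. Image a GFP-negative sample and a known positive at your usual exposure, and confirm that the cutoff still separates them.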